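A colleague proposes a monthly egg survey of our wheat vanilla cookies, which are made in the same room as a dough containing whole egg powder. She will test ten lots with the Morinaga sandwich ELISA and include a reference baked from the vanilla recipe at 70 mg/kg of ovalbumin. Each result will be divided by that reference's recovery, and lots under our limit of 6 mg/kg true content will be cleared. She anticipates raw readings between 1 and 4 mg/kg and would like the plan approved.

The correction needs changing. Even with an identical recipe and bake, this kit finds about four fifths of the ovalbumin at 70 mg/kg but little more than a third at a few mg/kg. She would report roughly half of what is there, turning a reading of 3 into a passing 3.8 when the content is nearer 8.

She should bake a blank and references at 2, 4, 6 and 12 mg/kg, adding egg powder to the dough as a diluted premix. True concentration is ovalbumin added divided by finished cookie mass. These must be extracted alongside the survey lots.

For numerical results, she can first try interpolation. A reading y between reference readings y1 and y2, with true contents c1 and c2, gives c1 + (y − y1)(c2 − c1)/(y2 − y1). She should verify this with an independently prepared 6 mg/kg reference and never extrapolate below the lowest level.

Lots that would fail at low recovery stay on hold until then. Approve the plan once it clears only lots reading below the 6 mg/kg reference by more than the measurement uncertainty.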